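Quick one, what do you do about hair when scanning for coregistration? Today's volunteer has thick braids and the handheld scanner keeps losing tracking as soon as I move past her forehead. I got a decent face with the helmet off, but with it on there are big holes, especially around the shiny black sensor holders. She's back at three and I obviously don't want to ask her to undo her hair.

Leave the braids alone, because you only need her face and the helmet's position relative to it. For the helmet-off scan, offer a loose stretch cap or scarf if needed, though the face you already have is probably enough.

The holes are most likely from the shiny black plastic. Cover the holders with matte paper tape and add five or six small markers, spread asymmetrically at known positions on the helmet's front and sides. Use your scanner's tracking targets if it supports them. Scan slowly in diffuse light, starting at the nose and working out across each cheek onto the helmet, always keeping some face or markers in view. Try it on the empty helmet before three.

If the helmet is rigid, align its CAD model to the markers, then match the nose and brow to your helmet-off scan and the MRI. Holes elsewhere won't matter. With a flexible cap, you'll need each holder's position and orientation.

If tracking still fails, digitise the markers, nasion and preauricular points, or take 40 to 60 overlapping phone photos for photogrammetry, using a measured marker spacing for scale. Braids can let the helmet settle, so give it a few minutes, ask her whether it feels secure, and scan both before and after recording.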